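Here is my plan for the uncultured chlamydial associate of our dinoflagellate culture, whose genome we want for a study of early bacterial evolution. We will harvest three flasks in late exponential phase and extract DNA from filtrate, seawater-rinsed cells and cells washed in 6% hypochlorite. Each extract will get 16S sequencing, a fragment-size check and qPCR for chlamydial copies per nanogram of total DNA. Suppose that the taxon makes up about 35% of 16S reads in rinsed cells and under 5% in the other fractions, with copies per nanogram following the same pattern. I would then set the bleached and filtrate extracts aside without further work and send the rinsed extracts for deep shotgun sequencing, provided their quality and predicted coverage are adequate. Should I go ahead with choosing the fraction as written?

My first hesitation is that chlamydiae live inside host cells, so I might have expected bleaching to enrich them by removing surface bacteria. But 6% hypochlorite could also penetrate damaged cells and destroy internal DNA, so the harsher wash may leave less target. A low bleached signal therefore would not establish where the organism lives, and you do not need to settle that to sequence it.

Could the 35% be misleading? A share of 16S reads depends on primer bias and on which other bacteria are present, and it ignores the enormous dinoflagellate nuclear genome that will compete for shotgun reads. However, your qPCR measures chlamydial copies against total DNA, host included, and gives the same ranking. Host DNA may still dominate the library, but your coverage requirement deals with that.

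I also wonder whether the filtrate might offer cleaner DNA from released elementary bodies. If that gave it an advantage per sequenced base, it would show more copies per nanogram, and it shows fewer. The poorer fractions could in principle help with binning by differential coverage, but they would yield few target reads, and a chlamydial genome should usually be separable by composition, coverage and marker genes.

That leaves the possibility that the rinsed DNA is rich in target but too fragmented or scarce to assemble well. You are already checking fragment size and making sequencing conditional on quality, so I see no unanswered objection that further work on the other extracts would resolve.

Yes, go ahead as written. Given those results, I am highly confident that the rinsed cells are the best of the three fractions, and I expect a good draft genome, though not necessarily a closed one.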